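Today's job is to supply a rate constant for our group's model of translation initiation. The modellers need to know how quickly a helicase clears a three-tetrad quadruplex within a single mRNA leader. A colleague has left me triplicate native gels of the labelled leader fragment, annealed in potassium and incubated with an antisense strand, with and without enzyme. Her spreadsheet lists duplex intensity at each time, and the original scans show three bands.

These bands arise because G-rich strands in potassium can fold individually or assemble with one another, and the antisense strand turns either form into the same duplex once it opens. The model concerns only the individual fold. A rate fitted to the spreadsheet could belong entirely to the assemblies, so I need to return to the scans.

First I will confirm band identities against folded RNA alone, a duplex marker and a lithium annealing, which should weaken the slow intermolecular band. Next I will express every species as a fraction of its whole lane and plot them all, to see which loss feeds the product.

For the intramolecular fraction m, unfolding is 1 − m(t)/m(0). If m reproducibly falls more with enzyme than without, I will fit m(t) = c + A·exp(−kt) and pass on k as an apparent rate, with m(0).

If m stays level, I will tell the modellers that clearance was undetectable and check the enzyme on a two-tetrad substrate. Evidence for such resistance is limited, so I should assume neither outcome.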